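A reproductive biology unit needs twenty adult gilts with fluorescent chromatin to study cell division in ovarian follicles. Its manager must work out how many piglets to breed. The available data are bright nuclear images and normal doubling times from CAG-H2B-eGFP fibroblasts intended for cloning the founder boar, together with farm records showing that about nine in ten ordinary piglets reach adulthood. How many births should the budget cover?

A boar with one heterozygous autosomal insertion passes it to half his offspring, and half are female. Expected births needed are therefore 20 ÷ (0.5 × 0.5 × s), where s is healthy carrier survival. Taking s as 0.9 gives about 89.

However, that survival figure comes from pigs without the reporter. Strong CAG-H2B-eGFP can pass culture and newborn checks yet bring severe neurodegeneration at three to five months. Then s could approach zero, and no budget suffices.

Change the allele first. With Cas9 and a circular donor bearing roughly 1 kb arms, place an encephalomyocarditis virus internal ribosome entry site and porcine H2B-eGFP in ACTB's 3′ untranslated region. Preserve the coding sequence, stop codon and native polyadenylation signal. Exclude promoters, extra polyadenylation signals, drug markers and intact guide targets. Clone verified, evenly fluorescent heterozygotes, whose roughly halved brightness is ample.

This design supports healthy breeders, probably through lower dosage, but the evidence is limited. Treat 89 as provisional until founders and initial offspring remain sound well beyond five months.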